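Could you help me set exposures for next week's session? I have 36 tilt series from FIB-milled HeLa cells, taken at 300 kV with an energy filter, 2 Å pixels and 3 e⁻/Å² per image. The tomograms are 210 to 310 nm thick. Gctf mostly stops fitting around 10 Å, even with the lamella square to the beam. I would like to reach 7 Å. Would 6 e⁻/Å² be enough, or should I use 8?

Your 210 to 310 nm thickness stands out. Fit resolution on untilted lamellae follows local thickness, so either exposure would probably lift Gctf's confidence score and leave you near 10 Å. Stay at 3 e⁻/Å² and mill thinner.

Plot each square-on image's fitted resolution against its tomogram's thickness to estimate a target. As you have no thin examples, start at 180 nm or less, which is only a working guess. The trend is correlational, so measure the new lamellae and check that their fitted resolution improves, whatever the score does.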